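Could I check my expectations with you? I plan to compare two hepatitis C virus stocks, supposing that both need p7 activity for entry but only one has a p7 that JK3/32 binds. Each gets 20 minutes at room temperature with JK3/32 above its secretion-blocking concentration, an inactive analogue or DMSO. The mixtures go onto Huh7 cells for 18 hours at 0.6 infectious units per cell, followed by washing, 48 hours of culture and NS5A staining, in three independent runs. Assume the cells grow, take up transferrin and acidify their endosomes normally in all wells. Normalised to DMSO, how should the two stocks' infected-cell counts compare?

Let's follow the virus from the tube to the stained cell. During preincubation, JK3/32 can bind p7 in one stock only. We then put the whole mixture on the cells, so the compound remains present during entry. Both stocks attach and are taken up, but the sensitive particles lose a function they need to deliver their genomes. Normal growth, transferrin uptake and acidification give us little reason to expect a general cellular block.

Could we be measuring inhibited secretion instead? We have the drug present for the first 18 hours, when very few progeny are being released, and we wash it away before most production begins. Blocking secretion also would not stop an already infected cell from making NS5A. Retained compound might slow later spread, but it would have to persist substantially through washing and two days of culture to dominate the result.

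Next, could spread erase the difference? At 0.6 infectious units per cell, we expect about 45% of DMSO cells to be infected initially. Further rounds can push that towards a ceiling while treated wells partly catch up. This could shrink the gap, but erasing a substantial entry block would require nearly saturating both cultures.

We should therefore see the binding stock clearly below its DMSO count, with the non-binding stock near 100%. The inactive analogue should leave both near 100%. We cannot calculate the size of the drop from the secretion-blocking concentration, and the final count may understate the initial inhibition of entry.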